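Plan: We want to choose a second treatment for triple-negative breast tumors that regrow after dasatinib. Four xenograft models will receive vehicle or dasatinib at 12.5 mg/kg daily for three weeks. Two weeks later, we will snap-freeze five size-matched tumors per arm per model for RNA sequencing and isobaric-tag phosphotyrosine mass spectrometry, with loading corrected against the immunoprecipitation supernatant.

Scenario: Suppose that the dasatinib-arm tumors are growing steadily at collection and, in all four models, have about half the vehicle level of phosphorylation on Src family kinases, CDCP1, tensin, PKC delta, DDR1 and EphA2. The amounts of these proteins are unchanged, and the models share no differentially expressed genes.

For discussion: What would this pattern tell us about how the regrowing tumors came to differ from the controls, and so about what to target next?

The proteins on this list are very nearly what we would expect from a tumor with dasatinib still in it. Src family kinases, DDR1 and EphA2 all bind the drug directly, while CDCP1, tensin and PKC delta are Src substrates. Their phosphorylation is down with no change in protein amount and no shared transcriptional response, which looks more like ongoing inhibition than a new cell state.

The two-week gap is the main argument against that reading. Dasatinib leaves plasma within hours, so we would normally assume it was long gone. But extra days of washout achieve little if a small tissue pool empties slowly. Dasatinib is a lipophilic weak base that can collect in acidic compartments, and low nanomolar concentrations inhibit these kinases. Retention for that long would be surprising, but we have not measured it, and unintended late dosing would look the same. Steady growth does not prove clearance either, since half the usual Src activity may be all a tumor needs.

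Size matching makes tumor bulk an unlikely explanation, and snap-freezing both arms limits handling differences. Unequal loading fits poorly with the supernatant correction and unchanged protein amounts, provided other phosphotyrosine sites hold steady. Selection of cells with low Src activity, or a shift in stromal content, remains possible. However, we would expect either to leave some trace in RNA or protein, and it would be odd for four models to converge on the drug's own target list. A lasting rise in phosphatase activity has similar trouble explaining that selectivity.

Our leading reading would therefore be residual drug exposure, held with only moderate confidence given the interval. We can be much surer that the pattern does not identify a second target. Reduced phosphorylation in a growing tumor shows neither that it depends on those proteins nor which pathway, if any, has taken over.

We should hold off on choosing a treatment and measure dasatinib by mass spectrometry in the remaining frozen tissue, using vehicle tumors as blanks. If it is present at plausibly active levels, we need tumors collected after verified clearance. If it is absent, we have grounds to treat the change as a lasting adaptation and investigate what sustains growth.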